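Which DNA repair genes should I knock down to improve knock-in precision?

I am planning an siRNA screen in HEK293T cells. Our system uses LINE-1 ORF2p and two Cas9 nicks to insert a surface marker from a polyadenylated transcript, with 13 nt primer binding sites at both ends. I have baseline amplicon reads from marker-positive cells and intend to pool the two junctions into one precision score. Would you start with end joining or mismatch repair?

Split that score before choosing genes, because many of your errors may arise during priming. ORF2p has a preference for poly(A) and puts up with mismatches, so the first genomic flap seems able to bypass its binding site and prime on the tail. Sites as short as yours can leave that junction only half clean while the other is above 95%. Pooling hides the difference, and marker selection keeps the faulty cells.

For each end, report the proportion of quality-passing reads without an indel, using independent replicates. Check that your gel cuts and software kept insertions of several dozen bases and deletions of 40–80 bp. Then compare the leading alleles with your full transcript. The stretch between the first-strand site and the tail, often with an A/T run, points to mispriming. Keep deletions in their own category, since they may have another cause.

If that signature dominates, move to roughly 30 nt sites before screening. About four in five first-strand reads may then be clean at similar yield, but 50 nt can cost efficiency. The mechanism is inferred and the best length is uncertain, so resequence both ends and check the payload with long reads. Choose repair genes according to the errors that remain.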